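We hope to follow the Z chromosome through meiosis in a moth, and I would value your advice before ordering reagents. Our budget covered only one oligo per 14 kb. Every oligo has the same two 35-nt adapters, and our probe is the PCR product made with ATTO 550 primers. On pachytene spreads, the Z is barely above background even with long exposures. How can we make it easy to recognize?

Your double-stranded probe places four different adapter sequences on the chromosome, two per strand. Cover them all with four secondaries, namely both adapters and their reverse complements, labelled at each end with ATTO 550. Leave off the two insert-adjacent bases.

Dropping the complements to prevent pairing sacrifices half the binding sites, and pairing should not erase their benefit. Denature roughly 1 µL of 10 µM four-oligo premix together with 1 µL of probe in 18–20 µL of hybridization mix, then hybridize overnight at 37°C. Moths need validation, so compare against two secondaries at equal exposure.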